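Dear colleague,

What is shut away tends to be reported as missing. A kidney stone, briefly ground by hand, may grow nothing in culture, although beating it to a slurry would recover live microbes. They probably remain lodged in the larger pieces and never get the chance to form colonies.

Likewise, human T cells kept in culture can seem to be losing the receptor TIM-3 while actually gaining it. Much is stored behind the cell membrane, where staining antibodies cannot go. Whether the target must come out or the probe go in, the enclosure lowers the count. This brings me to your project.

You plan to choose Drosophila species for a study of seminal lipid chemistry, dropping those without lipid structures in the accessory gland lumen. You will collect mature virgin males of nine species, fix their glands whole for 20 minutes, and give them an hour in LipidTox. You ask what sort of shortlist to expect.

The gland wall is your stone or cell membrane, and the dye must get through it. In some species it doesn't, despite identical handling. Expect a list whose members deserve their places, but which may omit species rich in the very material you want.

Please mark every dark species as unknown, however many males agree. Neither a slurry nor the detergent used to open T cells will do, since you need the lipid structures preserved. Instead, pierce some glands with a fine needle and stain again, making sure that the contents haven't escaped. Follow with LysoTracker Deep Red at 1:100 for an hour, and look for globules by differential interference contrast. Drop a species as negative only when all three come up empty.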